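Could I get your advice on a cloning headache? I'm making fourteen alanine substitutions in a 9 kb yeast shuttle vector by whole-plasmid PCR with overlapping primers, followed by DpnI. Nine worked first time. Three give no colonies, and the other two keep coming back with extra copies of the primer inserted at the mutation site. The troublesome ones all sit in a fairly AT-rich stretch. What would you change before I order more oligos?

I'd split each reaction into two single-primer reactions and lower the extension temperature. Fully overlapping primers readily anneal to each other, which can explain both the blanks and the tandem insertions, and AT-rich DNA can melt during extension at 72°C.

Run each primer separately with about 500 ng of template for 30 cycles, annealing near 50 to 55°C and extending at 65 to 68°C for 1 minute per kb. Mix the two products, heat to 95°C for five minutes, cool slowly, and digest with DpnI for at least two hours. Leave out DMSO and GC enhancer, which weaken AT-rich pairing further. Transform cells of at least 10^8 cfu/µg, plate everything, and include a no-polymerase control to reveal template carryover.

For the two with insertions, first screen another eight to twelve colonies with a short PCR across the site, since a clean clone may already be there.

If that fails, use your existing oligos for overlap extension. Pair each with an outside primer (your sequencing primers may do), fuse the two fragments, and insert the product into cut vector by Gibson assembly or yeast gap repair. Only then would I order back-to-back primers, with their 3' ends anchored in G or C, and phosphorylate and ligate the product. Whichever works, sequence the whole plasmid, because AT runs are prone to slippage.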